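A biochemist naturally assumes that bound proteins will leave a gel filtration column together. But partners held by opposite charges can separate even in modest salt, which screens their attraction while the column dilutes them. They then appear not to bind.

Similarly, a chemically cross-linked complex can split on a native gel despite being whole in solution, possibly because electrophoresis separates weakened halves. In both cases, handling undoes a weak association, however often it is repeated.

Exercise.

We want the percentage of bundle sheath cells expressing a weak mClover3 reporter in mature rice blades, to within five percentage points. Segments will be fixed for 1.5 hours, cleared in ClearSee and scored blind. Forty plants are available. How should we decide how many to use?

Solution. This count also comes after a step that can dislodge what is being counted. ClearSee corresponds to the column or gel, and lightly fixed reporter to the weak partner, although the mechanism here is unproven. Positive cells will be missed, probably the dimmest first. More plants would only narrow the interval around an underestimate.

Settle fixation first. In rice blades, 1.5 hours is enough for tdTomato, but mClover3 requires surface scraping together with three hours. Scrape two or three times, then fix in fresh 4% formaldehyde with 0.1% Silwet L-77, cycling the vacuum five times and again every 15 minutes. Confirm that shallow cells remain bright against live pieces of the same leaf. Then calculate the sample size from the variation among pilot plants prepared this way.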